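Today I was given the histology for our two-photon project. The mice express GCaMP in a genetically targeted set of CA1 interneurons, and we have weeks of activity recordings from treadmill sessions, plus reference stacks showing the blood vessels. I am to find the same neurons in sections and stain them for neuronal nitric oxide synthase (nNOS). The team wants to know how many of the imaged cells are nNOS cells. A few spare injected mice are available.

My default would be perfusion with 4% paraformaldehyde (PFA), since firm tissue is easy to align. But that could make something like half of the true nNOS somata look negative, probably through epitope masking, and I would attach wrong identities to the recordings. I cannot count on a shorter post-fix to rescue them. The concentration itself has to fall to 1%, with no 4% step beforehand.

The timing is unsettled and the supporting evidence is slim, so the spare mice go first. I will decapitate them under deep anesthesia and immerse hippocampal blocks in 1% PFA in 0.1 M phosphate buffer, pH 7.4, at 4°C for one, two or four hours. Other blocks will go into 4% and share the staining batch, which will tell me what our antibody gains.

Next I will wash out the fixative straight away, support the soft blocks in agarose, and cut 50 µm vibratome sections parallel to the imaging plane. I want the shortest fixation that keeps GCaMP and morphology intact right through the block. The recorded mice will get that condition, all after the same final session, because recent activation may change staining.

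After matching cells by their vessel landmarks, I will score thin confocal planes. Pyramidal cells and their dendrites should now show nNOS, so I must not treat them as a blank or mistake their signal for my cell's.

For each mouse I will state the fixation and 100 × nNOS-positive matched somata / all matched GCaMP somata. That is a lower limit, since a cell can stain in its dendrites alone, and I will note such cells separately. If overlap stays low, I will review the fixation comparison and injected recombinase-negative controls before questioning the targeting.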